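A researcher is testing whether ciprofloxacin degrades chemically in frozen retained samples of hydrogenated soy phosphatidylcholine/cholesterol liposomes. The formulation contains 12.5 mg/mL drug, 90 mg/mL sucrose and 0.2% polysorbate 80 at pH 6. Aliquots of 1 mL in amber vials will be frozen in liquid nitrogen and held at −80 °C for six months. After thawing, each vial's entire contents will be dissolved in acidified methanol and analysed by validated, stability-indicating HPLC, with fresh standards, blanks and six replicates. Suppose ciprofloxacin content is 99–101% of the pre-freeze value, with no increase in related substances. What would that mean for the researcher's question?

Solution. The question concerns chemical loss of ciprofloxacin, so the step to work through is whether full recovery and unchanged related substances could occur even though the drug had degraded appreciably.

One possibility is that a degradation product is counted as parent. Ciprofloxacin products with an altered piperazine ring retain the quinolone chromophore and could pass for intact drug in a simple absorbance assay. A validated, stability-indicating separation is designed to resolve them, however, and here the parent and impurity measurements agree. Products invisible to the detector would still appear as missing parent.

Another is that a real loss is offset by an upward error. Evaporation could concentrate a sample, but analysing the whole vial recovers the same amount of drug regardless of water loss, and also removes sampling errors from settling. Fresh standards prevent a reference from decaying alongside the samples. Six replicates within so narrow a range leave little room for a chance cancellation.

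A third is that freezing has changed the formulation without changing the assay. Even with sucrose present, ice formation and polysorbate 80 may disturb the bilayers, causing leakage, and concentrated ciprofloxacin may crystallise inside the vesicles on freezing and thawing. Acidified methanol would dissolve liposomes and crystals alike, giving the same total. Those are physical changes, though, which leave the molecule intact. They would matter for encapsulation or release, neither of which is being asked about, and complete dissolution is exactly what a chemical assay needs.

The result also fits the chemistry. Ciprofloxacin has no readily hydrolysed linkage, amber glass limits its main vulnerability to light, and at −80 °C molecular movement in the frozen sucrose matrix is extremely slow, even if freezing shifts the local pH.

The straightforward reading holds with high confidence. Ciprofloxacin has undergone no detectable chemical degradation in these samples over six months at −80 °C, within the method's precision of about one percent, and no further experiment is needed to answer the question.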